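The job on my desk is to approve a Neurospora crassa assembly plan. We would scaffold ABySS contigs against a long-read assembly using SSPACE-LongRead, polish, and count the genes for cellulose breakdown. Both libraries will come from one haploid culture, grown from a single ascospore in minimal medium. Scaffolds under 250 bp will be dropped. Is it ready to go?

I pause at using a second assembly as a framework, because its redundancy can travel into the product even when the contigs have none. In a diploid weevil, a Supernova megabubbles guide supplies both haplotypes, and many or most complete BUSCOs can end up falsely duplicated. There I would want one pseudo-haplotype from one animal, checked by BUSCO, depth and k-mer size, and purged if necessary. Otherwise a gene count like ours would run high.

For alleles to be mistaken for loci, though, the DNA has to contain more than one haplotype. Ours comes from one haploid genotype, shared by both libraries. Neither assembly has a second allele to contribute, so there is no haplotype to choose and none to purge. I'll approve the plan as written.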